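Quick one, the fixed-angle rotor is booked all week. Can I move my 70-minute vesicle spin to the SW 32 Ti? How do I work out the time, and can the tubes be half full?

Yes, the SW 32 Ti works well for pelleting vesicles, but its longer path usually means a longer spin at the same g. If your usual run is 100,000 × g in something like a Type 70 Ti, I'd use about 24,200 rpm (100,000 × g at the tube bottom) for two hours at 4 °C. Don't run thinwall tubes half full, because they can collapse.

To match your own protocol, multiply the old time by the new k-factor divided by the old one. First correct each for the speed you actually use: k = rated k × (maximum rpm / actual rpm)². The SW 32 Ti is rated at 204 at 32,000 rpm, giving about 357 at 24,200 rpm. A Type 70 Ti at 100,000 × g maximum has a k of about 220, so the time becomes 70 × 357 / 220, or roughly 115 minutes. Check whether your protocol quotes average or maximum g, or simply work from the rpm you normally set. If time is tight, 32,000 rpm gives similar clearance in about 65 minutes, provided the tubes are rated for it, though the pellet may be harder to resuspend.

Fill open-top thinwall tubes, which hold about 38 mL, to within 2 to 3 mm of the rim using cold, filtered PBS. Dilution does little harm beyond slightly lower recovery from sparse samples. If you'd rather not dilute, thickwall tubes can generally run half full, but check the minimum volume and speed limit in the rotor manual. Balance opposing tubes by weight, and hang all six buckets in their numbered positions, even if some are empty.

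The pellet will sit at the very bottom instead of on the side, and may be invisible. Remove the supernatant promptly, leave the last 100 µL or so, and resuspend in that. Keep samples you plan to compare on the same rotor, since recovery won't be identical.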